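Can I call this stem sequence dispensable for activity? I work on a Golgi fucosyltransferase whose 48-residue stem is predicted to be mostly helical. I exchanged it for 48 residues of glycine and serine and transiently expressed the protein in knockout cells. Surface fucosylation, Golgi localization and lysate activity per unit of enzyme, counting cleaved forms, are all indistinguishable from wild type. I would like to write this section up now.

Yes, go ahead. The time to worry about such a swap is when it loses activity. A flexible chain can reach much farther than a helix with the same number of residues, so a failure could reflect unsuitable length. You would then need several lengths, including one around half the native count, before blaming the missing sequence.

Your replacement already rescues fully. The native sequence is gone and the enzyme still does its job, which answers the question. Shorter linkers could not overturn that conclusion even if they failed, so you have no reason to order them for this claim.

You could write, "The native stem sequence was not required for activity or Golgi localization under transient expression in knockout cells." Show the wild-type comparison with its replicate variation, and explain how you quantified enzyme abundance.

Keep the qualification about expression, because rescue might be weaker at endogenous levels. Also avoid saying that the stem has no function, since your assays did not address protein lifetime or association between enzyme copies.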